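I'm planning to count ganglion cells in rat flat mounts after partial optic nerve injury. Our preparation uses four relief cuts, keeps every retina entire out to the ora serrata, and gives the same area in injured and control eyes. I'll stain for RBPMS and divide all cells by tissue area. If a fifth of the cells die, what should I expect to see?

Best answer: Averaging over a dissected specimen raises the question of whether an unusual part has been left out, since that tilts the result toward the rest. In genetics, for example, dropping very common variants can remove evidence of harmful mutations spreading and so exaggerate adaptation.

In flat mounts, the vulnerable part is the cell-poor periphery. Losing different amounts inflates density and lowers totals unequally, which calls for comparing a shared region aligned on the optic disc. But that requires missing tissue, and yours reaches the ora serrata all round. Relief cuts just open the retina out.

Your outlines therefore already enclose the same anatomy. Divide each full count by its tissue area as planned, take one value per rat, and expect density to be about 20% lower after injury.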